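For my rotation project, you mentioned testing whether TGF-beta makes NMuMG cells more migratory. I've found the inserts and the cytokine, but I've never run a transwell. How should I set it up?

Treat the cells with TGF-beta first, then compare how equal numbers of treated and untreated cells cross the membrane toward serum. These amounts suit 24-well inserts with 8 µm pores.

- Treat subconfluent cells with 5 ng/mL TGF-beta1 or vehicle for 48 hours. Follow the supplier's reconstitution instructions, usually 4 mM HCl with BSA. Treated cells should change from cobblestone to elongated.
- Detach the cells, neutralize the trypsin, wash, and resuspend at 100,000 viable cells per mL in serum-free medium with 0.1% BSA. Untreated cells stick together more, so heavy seeding may hold them on top and exaggerate the motility difference.
- Put 600 µL of medium with 10% FBS in each well. Lower the insert at an angle to avoid trapping air, then add 200 µL (20,000 cells) on top. Keep TGF-beta or vehicle in both chambers.
- Use three inserts per condition, plus one each with serum-free medium below to show background migration. Incubate for up to 16 hours.
- Fix in 4% paraformaldehyde for 15 minutes, stain with 0.1% crystal violet for 20 minutes, and rinse in water. Gently wipe the inside with damp cotton swabs, leaving the underside untouched, because that's where the migrated cells are.
- Dry the inserts, photograph five preset positions with a 10x objective, and count with the labels hidden.

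Plate some of each suspension in ordinary wells and count those at the end too. TGF-beta slows NMuMG growth and kills some cells, so this helps you interpret the result. For the same reason, start with an extra treated dish.

Treat the first run as a pilot, trying 4, 8 and 16 hours, and choose the earliest countable time. Inspect both conditions before swabbing to confirm that the cells attached and stayed mostly single. If few cross, coat the membrane with 10 µg/mL fibronectin and count all of it before extending to 24 hours. If they're too crowded to count, halve the input. If they never change shape, try fresh cytokine before using more inserts. Once it works, run 200,000 cells per insert alongside to see whether crowding changes the fold difference. Repeat on three separate days, counting each day as one replicate.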